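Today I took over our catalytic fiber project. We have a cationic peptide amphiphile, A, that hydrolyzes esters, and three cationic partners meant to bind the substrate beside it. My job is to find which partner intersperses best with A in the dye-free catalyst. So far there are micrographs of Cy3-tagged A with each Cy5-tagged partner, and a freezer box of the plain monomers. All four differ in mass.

I can't assume the tags affect all three blends equally. Switching them can change the correlation's average and distribution, even at 5 mol% and far from the β-sheet segment. The evidence covers few monomers, so I need to see how sensitive ours are.

First, I'll get both conjugates of every monomer and make each pair both ways. That means eight conjugates and six co-assemblies.

Second, I'll premix in hexafluoroisopropanol, dry, redissolve in dilute acid, and add base slowly until circular dichroism (CD) near 220 nm levels off. All comparisons belong on that plateau, since residual micelles distort CD and exchange.

Third, I'll compute each fiber's zero-shift normalized cross-correlation and keep six separate histograms. If switching tags reorders the partners, or shifts means about as far as the partners differ, I'll use the pictures only to spot self-sorted fibers or large blocks. Neither more fibers nor averaging the two versions is a dependable fix.

Fourth, I'll measure plateau CD on plain mixtures, varying A's mole fraction x at constant total concentration. With θA and θB as the pure signals, I'll calculate θmix − [xθA + (1 − x)θB]. A deviation beyond replicate error points to mixing. Additivity points to segregation, unless the pure signals are too similar to tell.

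Fifth, I'll dilute plain equimolar blends and each pure polymer 100-fold into D2O and check that fibers remain. Mass spectrometry from minutes to days will give each monomer's fully deuterated fraction, which I'll fit to f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a as the fast fraction. Converging kinetics indicate mixing. Segregated monomers stay distinct, though both may slow. If A is the fast monomer in several segregated pairs, greater slowing of A suggests less segregation.

Finally, I'll rank qualitatively where CD and exchange agree, claiming no block lengths. The micrographs count as support only if both versions match that order.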